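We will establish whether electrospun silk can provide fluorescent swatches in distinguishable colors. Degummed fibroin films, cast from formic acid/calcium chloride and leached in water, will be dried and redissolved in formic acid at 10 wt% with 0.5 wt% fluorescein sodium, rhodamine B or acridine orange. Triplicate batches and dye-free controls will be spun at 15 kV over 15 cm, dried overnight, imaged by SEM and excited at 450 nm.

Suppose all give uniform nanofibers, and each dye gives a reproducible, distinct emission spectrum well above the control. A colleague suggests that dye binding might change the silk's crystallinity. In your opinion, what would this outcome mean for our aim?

What separates a dyed mat from its control, apart from having a fluorophore? The dye amounts to about 5% of the silk's mass, and these salts could alter the solution's conductivity, the fiber diameter and the packing of the chains. So I find the colleague's suggestion plausible, and uniform fibers under SEM would not exclude a change in beta-sheet content.

For that to matter here, though, it would have to create a false impression of distinct colors. Silk's own fluorescence and scattering might differ between dyed and undyed mats, so the background may not subtract perfectly. But the background would have to grow enormously, and differently for each dye, to imitate three reproducible spectra well above the control. A change in crystallinity will not plausibly do that under 450 nm excitation. If it shifts a dye's emission somewhat, that shift is already part of the measured product.

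I also wonder whether the dyes are being compared on equal terms. Residual formic acid can dim fluorescein, rhodamine B absorbs relatively weakly at 450 nm, and acridine orange can emit green like fluorescein or shift redward when aggregated. Beforehand, I might have worried about weak or overlapping signals. The supposed result answers that worry, since all three are clearly detectable and distinct in the finished fibers. Relative brightness would not measure dye loading, but the aim does not need it to.

I would read this outcome as success: electrospun silk can provide fluorescent swatches with spectrally distinguishable colors under these conditions. If they are meant to be told apart by eye, a look through a filter that blocks the blue excitation will show how far apart the hues appear. Crystallinity would become relevant for claims about strength, water stability or unchanged silk structure, but it need not be measured to support this conclusion.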